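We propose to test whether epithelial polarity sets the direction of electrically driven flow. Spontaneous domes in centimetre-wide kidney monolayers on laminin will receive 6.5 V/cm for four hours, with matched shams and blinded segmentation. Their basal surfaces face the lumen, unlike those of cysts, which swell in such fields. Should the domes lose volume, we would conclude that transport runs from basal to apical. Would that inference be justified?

The design treats each dome as a fixed vessel, although its foundation is living tissue exposed to the treatment. An intervention that both drives flow and displaces the foundation can yield a net change opposite to the flow.

In this case the field causes the monolayer to migrate, which probably breaks the seal around the domes. You are likely to get your predicted deflation and accept the hypothesis for the wrong reason. Domes inflate when migration is suppressed, which suggests that fluid enters the lumen under either polarity, though that generalization is still provisional.

Please add field and sham arms with partial PI3K inhibition. Establish the stalling dose of LY294002 on flat monolayers at your field, beginning near 25 µM and avoiding overshoot, which reverses migration. Apply it an hour ahead and throughout. Record velocity around each dome, and restrict the transport analysis to regions that meet a cutoff fixed from sham motion. Claim outward transport only if those stationary domes still deflate and you have excluded leaks.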